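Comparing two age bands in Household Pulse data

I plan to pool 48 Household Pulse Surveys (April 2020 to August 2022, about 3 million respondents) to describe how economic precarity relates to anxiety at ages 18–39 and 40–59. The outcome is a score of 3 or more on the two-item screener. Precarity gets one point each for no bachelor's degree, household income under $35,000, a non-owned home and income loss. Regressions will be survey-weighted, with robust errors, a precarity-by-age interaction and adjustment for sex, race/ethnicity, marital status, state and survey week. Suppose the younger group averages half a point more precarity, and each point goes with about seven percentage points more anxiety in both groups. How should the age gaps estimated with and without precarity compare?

On the percentage-point scale, the part of the age gap associated with precarity is the difference in mean precarity multiplied by its slope. Here that is 0.5 times 7, or about 3.5 points.

The interaction could complicate the comparison, because the age coefficient then describes the gap at zero precarity. With slopes of about seven in both groups, however, the gap is nearly constant across scores. Even a one-point difference between slopes would move it by only a point or two from the gap at typical precarity, and averaging predictions over the sample avoids the issue.

The half-point difference must also survive the other adjustments. Younger adults are less often married, and marriage goes with home ownership and household income, so the adjusted difference may be somewhat smaller. If it were 0.4, the reduction would be 2.8 points, which changes the size modestly and leaves the direction intact. Both models should use the same respondents, since income is often missing.

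The younger group's excess anxiety should therefore be about 3.5 percentage points smaller with precarity in the model than without it, or somewhat less reduced if the covariates already absorb part of the difference. For illustration, a gap of 10 points would become about 6.5. The comparison should use linear probability estimates or average marginal differences, because odds ratios do not subtract in this way. The reduction describes how much of the gap precarity accounts for statistically, without establishing that it causes the anxiety.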